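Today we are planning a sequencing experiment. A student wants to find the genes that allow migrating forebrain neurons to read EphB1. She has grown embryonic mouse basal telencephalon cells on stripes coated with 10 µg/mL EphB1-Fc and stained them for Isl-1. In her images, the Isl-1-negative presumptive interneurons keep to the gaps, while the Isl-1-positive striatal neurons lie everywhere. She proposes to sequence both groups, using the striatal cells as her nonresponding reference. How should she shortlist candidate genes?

Notice that her reference group was defined at a single coating concentration, one customarily used for repulsion. Holding a cell in place can take more protein than turning one away. If the striatal neurons stop on a richer coating, both groups read EphB1, and her comparison could discard the very signaling genes they share.

So before she sequences anything, she should go fivefold higher. Her main condition becomes 50 µg/mL EphB1-Fc, preclustered with 80 µg/mL fluorescent anti-human IgG. Beside it she runs 10 µg/mL with 30 µg/mL antibody. Each gets an Fc-only control matched in molarity and antibody concentration. She coats the stripes for 30 minutes at 37°C, overlays laminin and poly-L-lysine, plates about 750 cells/mm², and fixes two days later.

Next she counts somata for each group separately, since opposite preferences cancel in a pooled count. She divides the on-stripe and off-stripe counts by their respective areas and calculates D_on/(D_on + D_off). One half means no preference. She wants a dose that resolves both responses while the controls stay near one half. Expect interneuron avoidance at either dose, with striatal accumulation appearing at the higher one.

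What if the striatal cells still lie evenly? She stains for Src phosphorylated at tyrosine 418. A difference between cells on and off the stripes suggests detection and justifies more protein. If they do gather, she films them, because attraction and adhesion can produce the same final picture as arrest. She can also ask whether a Src activator at 5 µM removes the accumulation.

The evidence behind these doses is thin, and the threshold may shift with protein lot and surface, so her own paired coverslips must decide. If both groups respond, she has no nonresponding reference, and her sequencing question becomes why one cell turns where another stops.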